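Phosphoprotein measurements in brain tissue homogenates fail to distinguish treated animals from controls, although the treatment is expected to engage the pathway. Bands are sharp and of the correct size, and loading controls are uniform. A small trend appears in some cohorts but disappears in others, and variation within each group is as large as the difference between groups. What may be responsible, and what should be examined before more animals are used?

The likeliest cause is variation during tissue collection. Brain phosphorylation changes within seconds to minutes of death and responds to anesthesia and handling stress, while loading controls stay uniform. Other candidates are sampling outside the response peak, variable drug exposure, and dilution of a responsive region by surrounding tissue.

First plot existing values against collection order, dissection time, time since dosing and gel. Rerun several lysates on one gel within the linear range, normalizing to the total target protein. If animals keep their rank, the variation precedes blotting. Check drug levels in banked samples and stain any spare sections for a localized response.

Then run a small time course with a positive control, interleaved groups, rapid freezing, regional punches and hot SDS lysis. If scatter persists, consider focused microwave fixation.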